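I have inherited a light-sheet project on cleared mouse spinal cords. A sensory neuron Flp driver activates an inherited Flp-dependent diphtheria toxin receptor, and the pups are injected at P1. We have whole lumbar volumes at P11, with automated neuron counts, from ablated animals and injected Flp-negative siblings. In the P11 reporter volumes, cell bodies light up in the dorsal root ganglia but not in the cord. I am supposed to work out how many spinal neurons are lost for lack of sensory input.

These counts are what remains after two possible processes: toxin killing cells that had receptor at P1, and other cells dying after losing their partners. The reporter volumes show only what still fluoresced at P11. Flp makes a permanent change, just as Cre does, but visible signal need not last, and a trace of receptor can be lethal. Imaging the whole cord cannot make up for imaging it at the wrong age.

My priority is therefore a set of uninjected reporter cords and ganglia at P1. Clearing can weaken fluorescence, so I will also immunostain ordinary sections. Any spinal population with even dim somatic label goes on my list of possible direct targets.

Then I need injected animals from every day up to P11, stained for dying cells and gathering microglia. An unintended population can look nearly healthy for several days, die around the fifth or sixth, and show little debris soon afterward. That schedule comes from thin evidence in a different system, so my own series must establish it here.

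For survival, I will divide equal lengths of matched segments into laminae and count all of them. I will calculate 100 × ablated count / count in injected Flp-negative siblings, using populations that were dark at P1 to check specificity. The ganglia need counting too, because labeled cells sometimes survive.

Assigning a cause takes two further groups. In one, I will deliver receptor directly to sensory neurons without the driver and repeat the injection. In the other, I will confine it to whichever spinal population showed early label. A deficit that appears in the first group and not the second can be assigned to the sensory lesion. For the early-labeled spinal cells themselves, direct killing and lost input could both contribute, and my report will say so.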